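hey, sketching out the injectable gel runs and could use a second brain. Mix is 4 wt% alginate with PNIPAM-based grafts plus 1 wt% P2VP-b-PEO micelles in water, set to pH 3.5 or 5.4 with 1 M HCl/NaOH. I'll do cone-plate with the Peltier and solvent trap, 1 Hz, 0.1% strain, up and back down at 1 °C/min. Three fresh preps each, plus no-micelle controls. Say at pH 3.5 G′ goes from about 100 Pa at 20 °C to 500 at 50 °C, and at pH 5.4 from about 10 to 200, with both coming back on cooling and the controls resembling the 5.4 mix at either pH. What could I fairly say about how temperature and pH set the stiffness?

At pH 5.4, a P2VP block is mostly uncharged and buried beneath PEO, so it interacts little with alginate. On acidification to 3.5 it becomes cationic, the original core loosens or dissolves, and it can bridge alginate's remaining carboxylates. During heating, the PNIPAM grafts dehydrate and associate, adding junctions that release on cooling.

Alginate itself also becomes partly protonated near pH 3.5, raising the possibility of a simple acid gel. To explain the result, however, that would have to stiffen the micelle-free control roughly tenfold, and the control stays soft. Drying during the hour-long cycle is similarly unconvincing, because the trap limits it and cooling would not reverse it.

It is therefore fair to say that heating reversibly stiffens both mixtures, while acidification adds stiffness only when P2VP-b-PEO is present. Warming raises G′ about fivefold at pH 3.5 and twentyfold at 5.4, although the absolute gain is larger in acid, at 400 versus 190 Pa. Lowering the pH gives tenfold stiffening at 20 °C and 2.5-fold at 50 °C. The likeliest explanation is thermal graft association plus ionic P2VP–alginate junctions, which does not require the original micelles to survive. These values describe stiffness at 1 Hz, and calling each state a gel also requires G″ and its frequency dependence.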